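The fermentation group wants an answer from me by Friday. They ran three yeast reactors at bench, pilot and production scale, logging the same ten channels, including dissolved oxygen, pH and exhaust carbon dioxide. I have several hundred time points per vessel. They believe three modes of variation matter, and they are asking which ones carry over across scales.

These are sensor logs, but I still have groups with matching variables. Three independent PCAs would each chase their vessel's noise. Even optimally rotated, a perfectly shared mode could show congruence of .89, so the usual .95 rule might have me reject something real.

A joint fit asks the question directly. I'll standardize channels per reactor and use Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, where C holds loadings locked across vessels and Bᵢ holds s free columns. For nᵢ time points, I get scores Fᵢ = √nᵢ·UVᵀ from the singular value decomposition Xᵢ[C, Bᵢ] = UDVᵀ. Then I update C by pooled regression and Bᵢ by per-vessel regression, cycling until stable.

What matters is how little explained variance the locking costs. I'll run s from 0 to 3 and take the smallest interpretable value beyond which improvement is slight. Whatever remains in C carries over.

I can't assume this is reliable with just three groups, or if nothing is shared. I'll simulate similar logs with and without common modes and check that I recover the truth.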